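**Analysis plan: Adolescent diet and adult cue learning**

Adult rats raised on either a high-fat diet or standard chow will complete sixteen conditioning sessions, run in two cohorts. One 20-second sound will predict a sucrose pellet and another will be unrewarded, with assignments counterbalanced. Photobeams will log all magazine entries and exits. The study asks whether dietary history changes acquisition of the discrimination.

We will report entries, percent time and reversed latency (20 seconds minus first-entry latency), supplemented by individually fitted principal component scores. Time alone could understate learning, because rats and cohorts favor different responses.

Inactive trials will score zero. Each rat's trial measures will be standardized across cues and sessions together, then reduced to that rat's first component, signed toward approach. Mixed ANOVAs on all four outcomes will test diet × cue and diet × cue × session. Because the composite has had little validation, we will check it against individual raw curves.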